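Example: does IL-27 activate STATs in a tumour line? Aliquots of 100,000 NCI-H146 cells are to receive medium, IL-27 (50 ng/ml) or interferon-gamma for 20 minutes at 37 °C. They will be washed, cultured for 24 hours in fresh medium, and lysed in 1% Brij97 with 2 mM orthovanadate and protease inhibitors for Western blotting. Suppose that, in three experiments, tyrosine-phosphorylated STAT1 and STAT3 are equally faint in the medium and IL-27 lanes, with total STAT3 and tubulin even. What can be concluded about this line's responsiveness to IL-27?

You might wonder whether 20 minutes is the wrong exposure and misses an earlier or later burst. That is unlikely to matter much, because IL-27 signals directly through receptor-associated JAKs, and STAT1 and STAT3 phosphorylation is normally strong at about 15 to 30 minutes. A responsive line would need very unusual kinetics to show nothing then at 50 ng/ml.

However, your cells aren't lysed at 20 minutes. They are washed and cultured for another 24 hours without cytokine. Once the ligand is gone, receptor signalling subsides, SOCS feedback suppresses what remains, and phosphatases remove the STAT phosphotyrosines, typically within an hour to a few hours. Even a strong response would very probably be back at baseline by harvest. Orthovanadate protects only the phosphate still present at lysis, and even total STAT3 and tubulin show only that loading was comparable.

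The interferon-gamma lane goes through the same delay, so it will probably be faint too. If it retained some phospho-STAT1, that would validate the antibody without showing that an IL-27 signal should have lasted as long.

You therefore can't conclude anything about this line's responsiveness to IL-27, beyond the absence of detectable phosphorylation a day after a brief pulse. Responsive and unresponsive cells would both be expected to give your result. Repeat the experiment with immediate chilling and lysis at the end of the 20 minutes, ideally adding 5 and 60 minute points, and blot for total STAT1 as well. If interferon-gamma then gives strong phospho-STAT1, and the same IL-27 works on a known responsive cell, a flat H146 lane would be good evidence that the line does not respond through these STATs.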